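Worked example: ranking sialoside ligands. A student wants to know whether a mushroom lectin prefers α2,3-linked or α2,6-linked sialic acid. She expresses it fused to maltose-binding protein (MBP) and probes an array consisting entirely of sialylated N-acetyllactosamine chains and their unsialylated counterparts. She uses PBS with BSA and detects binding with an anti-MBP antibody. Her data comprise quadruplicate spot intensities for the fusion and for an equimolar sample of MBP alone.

An MBP tag produces its own binding pattern when a slide carries starch fragments or related α-glucans. Such slides call for maltotriose as a competitor, since maltose can leave residual signals. This array contains only lactosamine chains and their sialosides, which MBP does not recognize, so ordinary buffer is appropriate.

The student should subtract local background, average the replicates and check the MBP control for nonspecific sticking. She can then compare the two linkages on matching backbones, using the unsialylated chains as references, and attribute a consistent preference to the lectin.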